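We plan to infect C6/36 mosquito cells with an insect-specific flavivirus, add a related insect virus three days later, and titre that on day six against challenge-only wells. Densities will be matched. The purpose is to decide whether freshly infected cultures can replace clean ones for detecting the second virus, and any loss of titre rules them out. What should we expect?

Your readout depends on cells that will have spent six days under another treatment, and long exposures can cause injury that passes for specific inhibition. In flies, a toxin used to silence neurons also harms their axons, confusing the two effects. C6/36 cells lack working RNA interference, so a normally harmless virus can damage them badly, probably exaggerating how strongly it excludes a second one.

That may well happen in your wells, but it misleads only someone who assigns the drop to a mechanism. You will reject the cultures whether they resist the second virus or are too sick to support it. Run the comparison as planned, and expect lower titres that rule out the substitution.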